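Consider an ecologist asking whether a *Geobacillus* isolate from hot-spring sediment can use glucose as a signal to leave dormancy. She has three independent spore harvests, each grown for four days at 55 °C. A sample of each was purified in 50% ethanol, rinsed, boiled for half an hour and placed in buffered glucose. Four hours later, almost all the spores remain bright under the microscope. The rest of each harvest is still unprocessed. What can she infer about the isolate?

A germination count arises from two conditions being met: a spore must be capable of responding to the sugar, and its preparation must leave it ready to do so. Only then does it turn from bright to grey or dark.

1. Ignoring background, write the germinated fraction as p = c × r. In this bookkeeping model, c is the capable fraction and r is the share of those left ready. A low p implies a low c only when r is high.

2. Consider what sets r in *Geobacillus* and *Parageobacillus*. Water washing leaves it near zero. Ethanol alone raises it, as does heat alone. Ethanol followed by standard heating can return it to nearly zero, regardless of rinsing. Ethanol might make germination proteins or the inner membrane heat-sensitive, but the mechanism is unproven.

3. It follows that her procedure can give p ≤ 0.05 whatever c is. Counting more spores cannot resolve this ambiguity.

4. She therefore needs exactly one activation. One option is 50% ethanol at 25 °C for an hour, then four water washes. The other is water washing, 100 °C for 30 minutes, then ice.

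5. Step 2 rests on few strains, so she should verify it by dividing each remaining harvest into portions receiving neither treatment, ethanol, heat, or ethanol and then heat.

6. To separate glucose-triggered change from background, she incubates every portion at 55 °C with and without 100 mM glucose, scoring 100–150 spores at zero and four hours.

7. Each of the n spores is either germinated or not, so the binomial standard error is √[p(1−p)/n], at most five percentage points here. Fractions below about 5% are not quantifiable.

8. A glucose-dependent rise after either single treatment shows that the isolate can respond. If neither works, she should plate on rich agar before calling the spores dead, since this assay does not measure viability.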